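When does finding nothing just mean that I stopped too soon? I've been reading about fishing for sugar-binding proteins displayed on phages. Each selection round may enrich them only modestly, possibly because they bind weakly and their phages grow slowly. After the customary three or four rounds, rare binders are still too scarce to find. The general point is that a stopping rule suited to quick successes hides gradual ones.

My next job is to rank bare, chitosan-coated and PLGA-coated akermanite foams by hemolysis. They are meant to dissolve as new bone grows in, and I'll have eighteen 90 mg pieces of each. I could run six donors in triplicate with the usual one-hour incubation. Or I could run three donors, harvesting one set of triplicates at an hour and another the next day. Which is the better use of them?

The first design puts every replicate at the start of a continuing process, and replication can't reveal an effect that hasn't yet developed. An hour with my foams resembles those first few rounds. I could get three precise zeros and wrongly call the coatings equivalent.

I can't calculate the wait as phage workers calculate rounds, because the onset of lysis is unknown. What is known, on thin evidence, is that reactive scaffolds tied at one hour can cause heavy and widely differing lysis by 24, perhaps through ion release or pH.

So I'll take the second design, with each piece in 0.9 mL of 1% erythrocytes at 37 °C. Each harvest gets its own saline and water-lysed controls, plus cell-free blanks, for which I'll make extra foams. I'll report both times and rank at 24 hours.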